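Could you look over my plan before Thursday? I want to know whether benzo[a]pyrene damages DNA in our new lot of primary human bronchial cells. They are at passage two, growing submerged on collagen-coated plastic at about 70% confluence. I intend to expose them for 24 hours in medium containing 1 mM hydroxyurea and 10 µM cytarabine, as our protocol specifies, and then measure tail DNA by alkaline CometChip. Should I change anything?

Go ahead with those concentrations. Hydroxyurea and cytarabine stall excision repair after the DNA has been cut, turning bulky adducts into breaks that the comet assay can see. Your recipe becomes troublesome in bronchial tissue differentiated at the air-liquid interface, where it raises vehicle damage and calls for titration down to about a quarter strength. Your cells are a submerged monolayer on plastic, and bronchial monolayers tolerate the full amount.

Set up vehicle and a benzo[a]pyrene dose series, each with and without the inhibitors, and hold the solvent concentration constant. Harvest at 24 hours, keeping time at room temperature short. Take the median percent tail DNA for each culture and compare it with the vehicle from the same arm.

Include your usual viability measurement, and check CYP1A1 induction to see whether this lot is metabolically competent. Ethyl methanesulfonate will show that the assay works, though it should be positive with or without inhibitors. A benzo[a]pyrene response that depends on the inhibitors supports damage handled by excision repair.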